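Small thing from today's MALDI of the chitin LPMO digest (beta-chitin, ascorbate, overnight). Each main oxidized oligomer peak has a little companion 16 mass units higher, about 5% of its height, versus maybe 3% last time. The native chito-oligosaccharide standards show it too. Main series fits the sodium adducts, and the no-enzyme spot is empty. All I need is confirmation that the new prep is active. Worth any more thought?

No, the companions are almost certainly potassium adducts, which sit 15.97 mass units above the corresponding sodium adducts. An extra oxygen would give nearly the same shift, but your native standards show the peak too, so it comes from the measurement. Trace potassium from matrix, water or glassware easily accounts for a change from 3% to 5%.

Your new prep is active, since it gives the expected oxidized series and the no-enzyme control is empty. Note the small peaks as potassium adducts and go ahead and use it. If you ever want a cleaner spectrum for a figure, adding about 1 mM sodium acetate to the sample before spotting should suppress them.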